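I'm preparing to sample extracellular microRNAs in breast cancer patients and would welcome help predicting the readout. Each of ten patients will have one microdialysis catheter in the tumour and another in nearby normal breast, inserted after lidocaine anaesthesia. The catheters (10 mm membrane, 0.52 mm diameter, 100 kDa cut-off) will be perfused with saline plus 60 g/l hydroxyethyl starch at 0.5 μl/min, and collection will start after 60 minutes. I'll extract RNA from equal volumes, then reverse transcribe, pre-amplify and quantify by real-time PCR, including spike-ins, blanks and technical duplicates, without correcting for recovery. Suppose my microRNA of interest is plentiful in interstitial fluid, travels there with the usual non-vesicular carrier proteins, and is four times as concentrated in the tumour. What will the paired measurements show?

My first question is whether the carriers can cross the membrane. Argonaute 2 with its RNA is around 100 kDa, and nucleophosmin 1, although about 35 kDa as a monomer, forms larger oligomers. I therefore expect poor recovery, with large assemblies mostly excluded. But a nominal cut-off describes a spread of pore sizes, so molecules near it still pass in small amounts, and the slow flow helps.

Would that trickle be enough? As a rough illustration, 100,000 copies per microlitre recovered at just 0.1% gives 3,000 copies in an hour's 30 μl. That is measurable with pre-amplification, even after extraction losses. Missing a plentiful microRNA altogether would require nearly complete exclusion, which seems unlikely.

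Next I consider unequal recovery, which spike-ins added afterwards cannot reveal. Tumour and normal breast differ in pressure and diffusion, so individual ratios will vary. However, erasing the difference would require consistently fourfold worse recovery in tumour. With identical catheters, flow and carrier types, and starch limiting fluid loss, I expect the membrane to impose a broadly similar penalty at both sites.

I predict that the microRNA will be detectable at both sites and higher in the tumour in most pairs, by roughly fourfold, or about two PCR cycles earlier, with appreciable scatter. Dialysate concentrations will be far below the true interstitial values, so I would report relative levels in the recoverable fraction and treat the fold difference as approximate.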